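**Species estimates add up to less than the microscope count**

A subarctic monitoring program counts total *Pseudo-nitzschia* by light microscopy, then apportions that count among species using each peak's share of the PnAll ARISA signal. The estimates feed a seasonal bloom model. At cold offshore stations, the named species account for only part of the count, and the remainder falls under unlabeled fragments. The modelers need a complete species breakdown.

The usual first fix is to call the remainder "other *Pseudo-nitzschia*." This can allocate counted cells to a different genus. The primers also amplify *Fragilariopsis oceanica*, a common cold-water diatom with an in-range product at 190 bp. When it makes up a fraction f of the signal, every species estimate is multiplied by 1 − f.

**Remedy:** Calibrate fragment lengths to the nearest base using sequenced products, and match them to a regionally verified list. Set aside 190 bp, and give unknown fragments no genus label. Report both separately as fractions of total signal. Then calculate:

Species share = species signal ÷ summed confirmed *Pseudo-nitzschia* signal.

Use these shares to apportion the count. If no confirmed target appears, leave the count unallocated.

**Verification:** The estimates now add up by construction, so that proves nothing. Rerun the model with unknown fragments in the denominator, and sequence any that shift its predictions materially. ITS1 shares have not been validated as cell shares, so treat the breakdown as approximate and check several samples by electron microscopy.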